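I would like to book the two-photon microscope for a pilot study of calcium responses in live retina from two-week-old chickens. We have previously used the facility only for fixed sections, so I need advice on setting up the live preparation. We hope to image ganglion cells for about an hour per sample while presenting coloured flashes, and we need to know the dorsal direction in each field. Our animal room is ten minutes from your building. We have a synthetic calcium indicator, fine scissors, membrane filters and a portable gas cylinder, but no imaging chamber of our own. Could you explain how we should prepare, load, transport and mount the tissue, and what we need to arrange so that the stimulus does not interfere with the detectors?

I'd bring eyecups and finish the preparation beside the microscope. Ask to borrow a perfusion chamber, heater and electroporator when booking.

Mark dorsal before enucleation, using the ventral pecten as a check. Remove the vitreous in dim light and transport in darkness, in freshly carbogenated, high-magnesium Ringer at room temperature.

Cut a rounded piece from an area that hasn't folded, and sketch its orientation rather than notching it. In chick retina, corners tend to trigger spreading depression, an advancing milky wave that suppresses responses.

Mount ganglion cells upward over a hole in your filter and mark dorsal on the filter. Electroporate the indicator's salt form, since AM esters penetrate poorly (with AM, inject beneath the inner limiting membrane). Allow an hour's recovery, perfusing normal-magnesium Ringer at 3 to 5 mL/min and about 35 °C.

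Arrange LEDs gated to the scan flyback, detector blocking filters and a recorded stimulus trigger. Test for leakage without tissue first. Start near 930 nm for green indicators, at low power, since scanning itself stimulates photoreceptors.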